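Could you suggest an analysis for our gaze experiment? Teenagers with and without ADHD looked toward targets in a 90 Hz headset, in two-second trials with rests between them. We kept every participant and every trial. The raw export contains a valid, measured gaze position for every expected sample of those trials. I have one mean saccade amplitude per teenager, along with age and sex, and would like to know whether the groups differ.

An ordinary regression will do. With a slow headset and a clinical group, I first consider whether one group lost more samples. Gaps can cut saccades short or remove the longer ones, so even slight unequal loss can imitate a difference in eye behavior. In that case I would also report a model with percent invalid samples as a continuous covariate.

Your trials, however, have a valid measurement at every sample, and you didn't get there by discarding any. Loss is zero for everyone, so there are no gaps to damage saccades and no loss slope to estimate. Anything missed during the rests lies outside the analysis.

My plan is as follows.

1. Plot the participant means by group.
2. Fit `amplitude ~ group + age + sex`. With a single row per teenager, you need no random intercept.
3. Inspect the residuals for unequal spread and influential points.
4. Report the group difference in degrees, with its 95% confidence interval.

You can read that coefficient in the usual way, as the difference in mean amplitude at the same age and sex.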